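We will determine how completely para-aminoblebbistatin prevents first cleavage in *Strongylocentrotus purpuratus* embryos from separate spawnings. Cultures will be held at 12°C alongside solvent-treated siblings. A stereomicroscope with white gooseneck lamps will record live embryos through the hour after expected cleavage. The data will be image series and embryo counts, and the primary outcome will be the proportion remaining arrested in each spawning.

**Source of the primary outcome.** Arrest will be scored in aliquots kept dark until counting. Under 5–7 minutes of intense white fiber-optic light, arrested embryos of this species start constricting and can complete division without washout. Counts from the recordings alone could therefore report a working block as a failed one. Whether gentler lighting does the same is not established.

**Treatment.** The drug will be vortexed rapidly into calcium-free seawater and applied at 100 µM, starting 60 minutes before first cleavage. We will avoid 50 µM, which permits substantial furrowing. Cultures will be shielded, timing will be followed in solvent siblings, and treated embryos will be inspected in withdrawn aliquots at low magnification.

**Validation of the recordings.** Arrested embryos will be split between the complete recording exposure and darkness. Both portions will be held at 12°C, and the lit dish will be monitored for warming, because drug inactivation and lamp heat both remain possible explanations for release. After confirming that solvent controls have divided, we will score the portions at the same time.

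**Scoring.** Escape will mean pronounced furrowing or completed division. The proportion arrested will be the number without escape divided by the number scored. Slight constriction and binucleation will count as arrest, as will elongation and equatorial flattening, which typically appear 20–30 minutes after controls divide. We will assume no expected release fraction, since the effect is known only qualitatively.

**Decisions.** If both portions escape, we will review dose, dissolution and timing before continuing. If neither escapes, the exposure will be accepted for viewing. If only the lit portion escapes, we will try reducing light and heat and repeat the comparison, without presuming that the reduction is sufficient. Recordings made under the rejected exposure will be excluded, and the reported proportion will come from unexposed aliquots.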